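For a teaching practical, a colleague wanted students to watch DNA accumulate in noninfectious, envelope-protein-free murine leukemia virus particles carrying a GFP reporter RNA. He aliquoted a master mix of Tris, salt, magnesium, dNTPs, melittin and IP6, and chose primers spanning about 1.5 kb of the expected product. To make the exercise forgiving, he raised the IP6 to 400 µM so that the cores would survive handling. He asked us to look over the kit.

The class will probably see little or no band, because the kit contains no ribonucleotides. Add neutralized ATP to a final 6.7 mM, or use CTP at that concentration, and bring IP6 back to 40 µM. Sturdy cores are not necessarily productive ones. Surplus IP6 protects them yet recovers little synthesis, and GTP or UTP also fails to replace ATP. Since this behavior is documented for only one MLV reaction buffer, rehearse with these reporter particles, with and without ATP, and compare the long product before teaching.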